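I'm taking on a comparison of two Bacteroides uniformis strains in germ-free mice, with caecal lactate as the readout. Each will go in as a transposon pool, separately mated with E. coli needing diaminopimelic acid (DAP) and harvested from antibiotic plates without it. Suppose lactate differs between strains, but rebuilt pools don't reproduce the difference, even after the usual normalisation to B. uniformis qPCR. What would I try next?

An effect that follows the batch would send me back to how batches are made. Each starts as a mixture of two organisms and depends on one being cleared. If clearance varies, apparently equivalent doses can establish different communities.

Here one pool might retain donor while another doesn't. E. coli can make or consume lactate, so the supposed strain difference could run either way and have little to do with my strains. Dividing by B. uniformis counts couldn't fix that, since those primers never see E. coli.

Before building more pools, then, I'd check for donor. It can survive the antibiotic and the missing DAP, perhaps fed by surrounding cells, and end up in the mice. I'd plate every outgrown inoculum aerobically with and without DAP, and run E. coli qPCR on all the caecal extracts, with germ-free, blank and donor-spiked controls. Positives would need culture and donor markers. Any affected pool would get an independent counterselection and fresh checks of purity and insertion diversity. I'd claim a strain difference only if it held with verified donor-free pools or pure wild-type cultures.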